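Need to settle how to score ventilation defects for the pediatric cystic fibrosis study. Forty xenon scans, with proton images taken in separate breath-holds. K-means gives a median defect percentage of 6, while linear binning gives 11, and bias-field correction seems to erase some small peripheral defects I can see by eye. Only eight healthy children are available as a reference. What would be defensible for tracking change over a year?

I'd use a fixed threshold on normalized signal as the primary measure, which in your pipeline means linear binning, and report k-means as a sensitivity analysis. K-means redraws its boundaries for every scan, so the definition of a defect can move as disease changes. Medians of 6 and 11 are an unsurprising disagreement between definitions, and neither is ground truth.

Eight healthy children are enough for a working threshold, though not for a normal range. Process them exactly like the patients, then derive the cutoff leaving out each child in turn. If patient scores move by more than a point or two, switch to 60% of mean lung signal, which is widely used in pediatric CF and needs no reference group.

Take the disappearing defects seriously, because N4 correction can mistake real hypoventilation for coil shading. Use a measured flip-angle or coil map if you have one. Otherwise, restrict N4 to a very smooth field, with coarse spline spacing and fewer fitting levels, and check that the estimated field looks like the coil rather than the disease. Tune it on the controls and about five patients, rederive the threshold, and freeze everything. Report uncorrected results as a check.

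Masks may matter just as much, since mismatched breath-holds both create and hide peripheral defects. Register proton to xenon, exclude the large airways, and have a reader blinded to visit review the edges. A continuous thin rim suggests mismatch, while a wedge is more likely real. For future visits, use the same bag volume for both scans, scaled to lung size and inhaled from FRC, and keep the timing after airway clearance consistent.

Finally, get same-day repeat scans in about ten children. Use 2.77 times the within-child standard deviation as the smallest detectable individual change, remembering that variation between days will be larger. Report changes in absolute percentage points, alongside lung clearance index if available, and write the plan down before examining the follow-up results.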